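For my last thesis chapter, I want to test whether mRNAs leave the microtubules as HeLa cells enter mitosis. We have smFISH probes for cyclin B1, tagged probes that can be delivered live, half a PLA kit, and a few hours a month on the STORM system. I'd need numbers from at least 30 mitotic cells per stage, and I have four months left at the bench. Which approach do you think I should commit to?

I'd commit to cyclin B1 smFISH with tubulin immunofluorescence on a confocal or deconvolution microscope. It can deliver your numbers in four months, whereas your STORM allocation probably cannot, and half a PLA kit leaves little room for optimization.

Grow cells on coated #1.5 coverslips and fix about 8 to 10 hours after thymidine release, avoiding microtubule drugs for synchronization. Use 4% formaldehyde in PHEM at 37°C for 10 minutes, pipette gently because mitotic cells detach, and keep staining RNase-free. Stage by DAPI and tubulin, and collect whole-cell stacks at 0.2 µm steps. Aim for 10 to 15 cells each in G2, prophase, prometaphase and metaphase, in each of three experiments.

Measure each spot's 3D distance to the nearest microtubule against randomized positions in that cell's cytoplasm, excluding chromosomes. This matters because rounding and spindle assembly change chance overlap. Include nocodazole-treated interphase cells to test whether the starting distribution depends on microtubules.

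Pilot G2 cells and the analysis in the first fortnight, since you need association above chance before you can show its loss. If confocal cannot resolve it, switch to PLA with the tagged probes, normalized to probe signal. Otherwise, save STORM for a few confirmatory cells. Your conclusion will cover cyclin B1 only, so add another transcript if you want a broader claim.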